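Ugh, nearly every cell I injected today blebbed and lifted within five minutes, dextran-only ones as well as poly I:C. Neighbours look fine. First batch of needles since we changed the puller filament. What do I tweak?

Your new needles are probably too wide. A new filament heats differently at the same settings, and rapid death with dextran alone points to physical damage or excess volume.

1. Fix the tips first. Rerun the ramp test, or your puller's equivalent, and reset the heat relative to that value. Aim for an opening around 0.5 µm. More heat or pull generally gives finer tips, so on a Sutter, try heat steps of about five units.

2. Reduce the volume. Start around 80 to 100 hPa for 0.2 seconds, with 20 to 30 hPa compensation. You want a faint ripple through the cytoplasm without obvious swelling.

3. Reset the depth. A different taper may be pushing through to the glass, so raise the Z limit and aim for the thick cytoplasm beside the nucleus.

To tell these apart, compare an old needle or commercial Femtotip with a new one, injecting 20 cells each with dextran. Then prick another 20 with the new needle, using minimal compensation and no pulse. Death from pricking alone means tip shape or depth, while death only after a pulse means volume.

If a trusted needle also kills them, make fresh dextran and buffer. Go back to poly I:C once about 90% stay flat for an hour.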